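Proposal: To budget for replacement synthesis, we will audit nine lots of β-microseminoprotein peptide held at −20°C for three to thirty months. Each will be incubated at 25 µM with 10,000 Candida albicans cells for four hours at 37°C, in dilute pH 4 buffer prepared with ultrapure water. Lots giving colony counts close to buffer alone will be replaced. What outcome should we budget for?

Review: The plan controls what goes into the buffer, but not what comes in on the test material. Where very little inhibitor is enough to occupy a molecule, a stock can bring its own supply, and reversible inhibition becomes indistinguishable from decay.

These peptides are inhibited by calcium, and bound traces are probably why stored lots can fail even at pH 4. Ultrapure water won't remove what is already attached. Expect the audit to risk overstating how many lots need replacing, by a margin that can't be predicted from their ages.

Killing lost in storage can be recovered with EDTA, so please add two conditions before costing anything: each lot premixed with equimolar EDTA, here 25 µM, and a shared control of 25 µM EDTA against which to score it. Include fresh peptide of the same sequence, also with EDTA, as the benchmark. Lots that pass only with the chelator should be labelled and kept. Request money for those that fail repeatedly, including with 50 µM EDTA, in runs where the fresh peptide kills and the same concentration of EDTA alone does not.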